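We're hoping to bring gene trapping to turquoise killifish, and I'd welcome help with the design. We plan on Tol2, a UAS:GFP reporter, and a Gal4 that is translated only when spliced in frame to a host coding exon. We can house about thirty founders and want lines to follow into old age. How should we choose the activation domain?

Start from the fact that the host gene decides how much activator you get, and what is stuck to it. Under those conditions, trading potency for safety can cost you the signal, because there may be no surplus activity to give up.

For an ageing project you'll be tempted by attenuated Gal4-FF. In zebrafish fusion traps it can leave a small screen with no lines, probably because activation stays below detection. That is known from only one backbone, and I can only suspect the same in killifish, but you could lose your whole cohort's worth of work.

I would default to Gal4-VP16. Even bright zebrafish fusion lines lack overt phenotypes, though lifelong tolerance in your species will need checking. Compare any weaker domain with it in injected embryos first. Take 25 pg of plasmid, with and without 25 pg of transposase mRNA, as a starting dose, and image matched stages using the same settings. Fluorescence should depend on transposase. If the weaker version is dimmer, set it aside, and fill your tanks from the brightest 20–30% of the Gal4-VP16 embryos.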